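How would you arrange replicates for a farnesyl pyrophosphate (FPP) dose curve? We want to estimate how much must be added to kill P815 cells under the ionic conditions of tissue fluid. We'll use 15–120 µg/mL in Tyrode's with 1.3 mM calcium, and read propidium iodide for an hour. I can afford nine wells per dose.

Replication can't repair a biased exposure, so I first considered whether your buffer might remove the agent. Calcium can precipitate FPP, probably leaving less for the cells. When the aim is to save lipid, it pays to give FPP in saline and add 2 mM calcium 10 minutes later.

However, that loss is an artefact only if it is foreign to the conditions being modelled. Tissue fluid always contains calcium, so yours belongs there from the start. Keep the buffer as planned, and run triplicate wells on three days with independent cultures and vehicle controls. Divide each trace by its baseline, fit each day separately, and report the variation between days.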